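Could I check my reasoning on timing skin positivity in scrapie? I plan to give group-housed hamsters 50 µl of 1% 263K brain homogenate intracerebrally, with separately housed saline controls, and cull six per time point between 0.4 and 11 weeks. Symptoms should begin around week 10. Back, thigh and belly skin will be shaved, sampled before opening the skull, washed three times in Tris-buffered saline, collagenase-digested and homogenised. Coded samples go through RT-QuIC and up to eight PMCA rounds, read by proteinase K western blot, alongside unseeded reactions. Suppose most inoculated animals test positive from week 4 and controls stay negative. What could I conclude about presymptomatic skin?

You could conclude that skin carries detectable prion seeding activity in most animals by week 4, roughly six weeks before symptoms.

My first thought is whether urine or faeces could have put it there, since the animals share bedding and separately housed controls wouldn't reveal that. But what would it take? They would need to shed appreciably by week 4, and enough would have to survive shaving and three washes in most animals. After intracerebral inoculation, excreta carry very little, and shedding is greatest late in disease. Shaving removes the fur that catches most soiling, and the back has little contact with bedding. Even with assays this sensitive, that makes surface contamination an unlikely explanation.

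Sampling before opening the skull guards against brain carry-over, while negative saline controls and unseeded reactions argue against spontaneous conversion. So I'd report the fraction positive by week, site and assay, placing the onset of detection between the last negative cull and the first positive one. In this model, skin would be a presymptomatic diagnostic tissue.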